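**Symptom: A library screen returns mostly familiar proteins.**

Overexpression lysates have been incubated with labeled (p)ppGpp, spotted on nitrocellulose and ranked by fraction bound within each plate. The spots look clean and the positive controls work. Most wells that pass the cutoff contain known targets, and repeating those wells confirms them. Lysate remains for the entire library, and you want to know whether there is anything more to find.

**Possible cause:** Proteins that bind GTP often take up this probe too. Those from the host raise the baseline, while overexpressed ones inflate the standard deviation. A selective binder can therefore look unremarkable, and follow-up restricted to hits will never reach it.

**Remedy:** Spend the remaining lysate on a complete pass containing 100 µM unlabeled GTP before doing more repeats. First check that this dose lowers empty-vector and GTPase signals while leaving a known selective binder distinct, and titrate it if necessary.

Score each plate and condition on its own, omitting added controls: Z = (fraction bound − mean)/standard deviation. Pursue anything exceeding 2.5 in either run. Hits that emerge or survive with GTP may be selective. Those that disappear probably bind both nucleotides and can still be real targets.

**Verification:** Look at the raw fractions, since a tighter plate lifts Z by itself, then measure binding and competition with purified protein. The background explanation is plausible but unproven, and the usual yield of extra binders is unknown.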